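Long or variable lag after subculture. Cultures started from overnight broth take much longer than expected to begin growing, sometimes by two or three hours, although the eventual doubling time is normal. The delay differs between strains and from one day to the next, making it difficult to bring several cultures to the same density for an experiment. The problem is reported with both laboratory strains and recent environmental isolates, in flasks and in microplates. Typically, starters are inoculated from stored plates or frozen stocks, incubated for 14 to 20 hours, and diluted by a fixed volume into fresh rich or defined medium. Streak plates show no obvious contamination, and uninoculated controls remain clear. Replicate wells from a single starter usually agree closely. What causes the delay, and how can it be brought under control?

The likeliest cause is variation in the state of the starter. A 14 to 20 hour incubation leaves cells in stationary phase for differing times, and recovery lengthens with starvation. Close agreement between replicate wells also points to the starter.

The main contributors, in order, are these:

- Starter age varies. Use a fresh colony and a fixed incubation time, then dilute 1:100 and grow to OD600 0.2 to 0.4 before inoculating the experiment.
- A fixed volume delivers different numbers of live cells. A tenfold shortfall costs 3.3 doublings and looks like lag. Inoculate to a set OD, such as 0.01, and avoid plates more than a week old.
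- The medium or temperature changes. Moving from rich to defined medium can add hours, so pregrow in the final medium and prewarm it.

To distinguish these, inoculate 14 hour, 20 hour and exponential starters at the same OD, and plate each for viable counts. Low counts indicate cell death, while similar counts with different delays indicate slow recovery. Lag that persists from an exponential starter only when the medium changes indicates adaptation.

If strains still differ, stagger their start times. A convenient alternative is to set up tenfold serial dilutions of each starter in the evening and use whichever is still in exponential phase the next morning.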